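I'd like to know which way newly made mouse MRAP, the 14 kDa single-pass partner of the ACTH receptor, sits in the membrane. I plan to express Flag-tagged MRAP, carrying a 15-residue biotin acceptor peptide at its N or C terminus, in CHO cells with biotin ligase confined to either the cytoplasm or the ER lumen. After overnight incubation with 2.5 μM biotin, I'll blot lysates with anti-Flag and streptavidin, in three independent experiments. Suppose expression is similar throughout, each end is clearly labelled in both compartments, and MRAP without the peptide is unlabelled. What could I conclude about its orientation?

A single-pass protein with one fixed orientation would have one end labelled by the cytoplasmic ligase and the other by the ER ligase. Your pattern does not fit that, and the unlabelled peptide-free control shows that the signal comes from the tagged end.

The main alternative is that the cytoplasmic ligase catches an end briefly before it crosses the membrane, or labels molecules that never inserted. That could add cytoplasmic signal, but it cannot explain labelling of both ends by a ligase confined to the lumen. With only one membrane span, a luminal N terminus and a luminal C terminus imply opposite orientations.

Because biotin marks accumulate overnight, band intensities won't give exact proportions or distinguish orientation set during insertion from reorientation soon afterwards. The luminal labelling does, however, place both forms early in the secretory pathway.

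You could conclude that MRAP has dual topology in these cells, already present in the ER. Some molecules have the N terminus in the lumen and the C terminus in the cytoplasm, and others have the reverse.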